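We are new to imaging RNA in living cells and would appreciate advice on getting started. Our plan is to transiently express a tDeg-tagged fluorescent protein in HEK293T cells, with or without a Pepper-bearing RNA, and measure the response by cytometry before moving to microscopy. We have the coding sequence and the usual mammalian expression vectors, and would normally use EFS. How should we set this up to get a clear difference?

Settle how much reporter you express before anything else. Too little gives a faint signal, while too much appears to overwhelm disposal of the unbound protein, making cells fluorescent without any Pepper. Your usual EFS vector can already be past that point.

1. Build the reporter under UbC, your likeliest choice, and under miniCMV. As a rough guide, UbC offers tenfold induction, miniCMV sixfold and EFS only twofold.

2. Measure each with and without Pepper at your intended imaging time, with similar aptamer levels throughout.

3. Calculate activation as mean fluorescence with Pepper divided by mean fluorescence without it. Say whether you removed autofluorescence, as doing so inflates the ratio.

4. Take the best ratio among constructs with almost dark negatives and workable positives.

5. Verify degradation against an untagged reporter with a matching promoter. The tag should cut fluorescence by roughly 90%, and MG132 should partly restore it.

If you need extra signal, use more fluorescent units per molecule. The guide values rest on sparse evidence for a four-copy mNeonGreen reporter at 24 hours, so let your own measurements determine the choice.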